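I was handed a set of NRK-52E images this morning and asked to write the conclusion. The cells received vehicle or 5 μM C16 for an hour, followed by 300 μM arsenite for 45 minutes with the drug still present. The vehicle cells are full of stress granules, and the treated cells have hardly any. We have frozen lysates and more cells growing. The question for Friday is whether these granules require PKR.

A quick "PKR is required" would confuse the drug with its target. Predicting no effect because arsenite uses HRI would have been wrong too. This C16 pretreatment can remove most granules without reducing eIF2α phosphorylation. As actinomycin D does, it shifts HuR and TIA-1 out of the nucleus, and such proteins may soak up the free mRNA that would otherwise condense.

First, and most important, I need HuR staining after drug alone and drug plus arsenite. For each cell I will divide mean nuclear by mean cytoplasmic intensity. A ratio below matched vehicle controls means relocation.

Second, I will score endogenous YB-1, since HuR and TIA-1 backgrounds change and overexpressed YB-1 suppresses granules. Granule signal is total granule area × (mean granule intensity − surrounding cytoplasmic intensity).

Third, I will vary dose and pretreatment time and plot that signal against the HuR ratio. I cannot assume lower doses are clean. Answering the PKR question takes either inhibition without HuR movement or genetic depletion.

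Fourth, I will blot for phosphorylated eIF2α. If it persists, the block is downstream or parallel.

Fifth, I will switch the trigger to 2.5 μg/ml puromycin plus 10 μM VER-155008, then wash out C16 while maintaining that stress. I expect granules and nuclear HuR to return together in roughly an hour.

Sixth, I will ask whether suppression needs a nucleus. I will give 1 μM cytochalasin D for one hour, spin inverted coverslips at 8,000 × g for 25 minutes at 34°C, wash, and allow an hour of recovery. After drug and stress, I will compare enucleated cells with intact neighbors. Both normally make granules, and actinomycin D blocks only the intact ones. For C16 this remains open.

On Friday I will say that these images cannot establish a PKR requirement. Even a HuR shift would be only an indicator, since C16 might also change phosphorylation of RNA-binding proteins.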